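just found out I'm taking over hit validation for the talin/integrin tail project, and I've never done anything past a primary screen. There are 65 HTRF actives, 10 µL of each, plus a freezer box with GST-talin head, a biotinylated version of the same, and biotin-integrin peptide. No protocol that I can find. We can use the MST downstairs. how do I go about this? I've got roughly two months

Weed out assay artefacts first, then confirm binding by MST. Your biotinylated GST-talin is probably the counterscreen, since it binds both detection reagents without needing peptide. Real talin binders might lower its signal too, so run plain biotinylated GST alongside at the same concentration.

1. Spend two weeks rebuilding the HTRF. Ask for the screening files, and cross-titrate talin and peptide from roughly 1 to 300 nM with anti-GST and streptavidin reagents. Check that unlabelled peptide competes.
2. Over the next fortnight, run eight-point duplicate titrations from 100 µM in all three assays, with 0.01% Tween-20 and matched DMSO. Assuming 10 mM stocks, budget 4.5 µL each.
3. Keep compounds that spare plain GST, even if they lower the talin control, check them by LC-MS and reorder the best ten.
4. Use month two for MST with labelled, GST-free talin, including peptide as a positive control and watching for aggregation. If MST misbehaves, try fluorescence polarisation.

Order unlabelled peptide, biotinylated GST and detection reagents today.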